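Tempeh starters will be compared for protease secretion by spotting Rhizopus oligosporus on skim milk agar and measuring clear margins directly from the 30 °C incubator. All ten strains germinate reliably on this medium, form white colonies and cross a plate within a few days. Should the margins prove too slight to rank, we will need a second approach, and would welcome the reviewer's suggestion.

An unsuitable growth medium is the obvious suspect, but these strains evidently thrive on it. I would attend instead to the race built into the assay, in which a reaction is visible only if it outruns whatever is producing it. Under that condition, a blank result can accompany abundant activity.

Rhizopus hyphae may well cover the milk as quickly as it is digested. Slight margins would then lead you to undervalue the most vigorous starters, or abandon a usable screen.

Aspergillus oryzae is known to mask its halos this way, and early readings may offer little to measure. Its plates are grown for three days at 30 °C and held for seven at 4 °C, so that proteolysis continues around a stationary colony. I recommend testing whether that transfers to Rhizopus. You will probably need a much shorter warm phase, ending while ample agar is still free. Mark the edges, refrigerate with protection from drying, and photograph over the week, including a known producer and an uninoculated plate. If the hyphae keep advancing, assay supernatants instead. If they stop, the producer clears beyond its mark and the blank stays opaque, adopt one warm period and one cold hold for all ten strains.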